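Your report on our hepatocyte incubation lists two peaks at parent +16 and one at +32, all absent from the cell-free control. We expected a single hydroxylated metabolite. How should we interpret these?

The likeliest explanation is two different monooxygenated metabolites, plus a secondary product carrying both oxidations. That is common in hepatocytes, and your expected metabolite may well be one of the +16 peaks. Their absence from the control supports formation by the cells, but mass alone doesn't establish hydroxylation. If your compound has a tertiary amine, pyridine or thioether, one could be an N-oxide or sulfoxide, and with sulfur the +32 could be a sulfone.

Start with the existing data. Check that the shifts are +15.995 and +31.990, and that all three peaks have distinct retention times. Look for glucuronides or sulfates eluting with them, at parent +192 or +96, because these can fragment in the source and mimic a second +16 isomer.

Next, compare each MS/MS spectrum with the parent's, since the fragments that gain 16 locate the modified region. Easy water loss favors aliphatic hydroxylation, whereas aromatic hydroxyls usually stay put. Loss of oxygen or an OH radical suggests an N-oxide or sulfoxide. Hydroxylated products generally elute before the parent on reversed phase, while N-oxides often elute just after it. If it remains unclear, treat an aliquot with titanium(III) chloride, which reduces N-oxides and many sulfoxides but leaves carbon hydroxylation intact.

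For the next incubation, I'd sample at 0, 15, 30, 60 and 120 minutes with 1 and 10 µM parent. Include cells with vehicle alone, because a cell-free control can't exclude endogenous compounds. A +32 peak that lags behind the others supports sequential oxidation. A 30 minute preincubation with 1 mM 1-aminobenzotriazole will show which products are likely to depend on P450s.

Avoid ranking the metabolites by MS area alone, as their responses can differ severalfold. UV is a better guide if the chromophore is unchanged. For now, report two monooxygenated products and one dioxygenated product. If the exact positions matter, you will need authentic standards or isolation for NMR.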